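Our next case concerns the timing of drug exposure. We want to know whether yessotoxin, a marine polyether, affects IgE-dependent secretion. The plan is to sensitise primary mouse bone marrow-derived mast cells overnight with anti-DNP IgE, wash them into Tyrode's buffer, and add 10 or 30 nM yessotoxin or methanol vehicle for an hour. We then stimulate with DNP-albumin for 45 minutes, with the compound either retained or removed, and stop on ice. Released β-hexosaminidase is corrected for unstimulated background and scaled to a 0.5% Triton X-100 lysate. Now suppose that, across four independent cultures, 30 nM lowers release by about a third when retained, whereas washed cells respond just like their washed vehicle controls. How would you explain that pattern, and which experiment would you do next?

Both groups receive the same first hour of yessotoxin, so the difference arises from its presence during stimulation. The washed vehicle controls account for the effects of washing itself.

Cell death could lower secretion, but roughly a third of the responding cells would have to be disabled within 105 minutes. That is unlikely at 30 nM when cells exposed for an hour go on to respond normally. Lysis would also raise unstimulated enzyme release. The longer exposure in the retained group leaves some room for a delayed effect, which a viability stain and a shorter exposure can check.

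Retained compound also travels with the supernatant into the enzyme assay, where it could mimic reduced secretion. This would require potent β-hexosaminidase inhibition at 30 nM or less, and there is little reason to expect that of this polyether. Spiking it into supernatant from stimulated control cells would settle the point.

The likeliest explanation is modest, reversible inhibition of IgE-dependent secretion that requires yessotoxin to be present during activation. The pattern does not identify a target. The next experiment should add 30 nM together with antigen, without preincubation, alongside the retained and washed conditions, with matched vehicles and the two checks above. Similar inhibition on simultaneous addition would show rapid action and exclude total exposure time as the explanation. Weaker inhibition would suggest that the compound needs time to reach or affect its target, as well as continued presence.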